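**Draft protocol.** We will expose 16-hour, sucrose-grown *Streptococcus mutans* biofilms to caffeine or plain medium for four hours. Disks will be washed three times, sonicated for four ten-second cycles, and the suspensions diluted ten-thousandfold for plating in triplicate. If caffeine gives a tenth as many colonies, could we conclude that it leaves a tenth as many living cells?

**Comments.** Caffeine carried onto the plates is the obvious worry, but washing and dilution dispose of it.

More troubling is equating one countable object with one individual, since anything left merged is counted once. Analysts clustering neural responses can similarly undercount the variables encoded, probably in part because distinct clusters fuse. Here a whole clump founds one colony, so you would be expected to overstate killing.

Caffeine can make these biofilms withstand sonication within four hours, apparently by inducing a lectin that anchors cells to their matrix. Four cycles disperse controls but leave treated cells in large aggregates. Before drawing your conclusion:

1. Sonicate treated and untreated pilots for 4, 8, 12 and 16 cycles.
2. Examine at least three fields each for objects larger than pairs.
3. Adopt for both groups the shortest routine that disperses the more resistant.
4. Confirm that it preserves control viability.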